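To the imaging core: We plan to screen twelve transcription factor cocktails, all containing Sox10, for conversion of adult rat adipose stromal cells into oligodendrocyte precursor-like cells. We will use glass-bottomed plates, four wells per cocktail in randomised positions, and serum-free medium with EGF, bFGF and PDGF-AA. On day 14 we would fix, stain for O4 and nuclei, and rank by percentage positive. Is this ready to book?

Edge effects are the usual concern with plate screens, but your randomised layout keeps them from systematically favouring a cocktail. What gives us pause is that one label decides identity in cells you have deliberately pushed into an abnormal state. A label is only known to be exclusive among the cells originally examined, and new states can bring new carriers. In certain mutant zebrafish, for example, cells of the heart's outer covering light up with a pacemaker reporter, suggesting extra pacemaker tissue where it is actually missing.

Your extra carriers will be flat, vacuolated cells in which Sox10 alone has induced O4 and proliferation without full conversion. Every cocktail contains Sox10, so incomplete ones will be overrated. Separately, the first real converts appear only at three to four weeks, so day 14 may miss your best recipe.

Please rebook for weeks four and six, adding vector-only and Sox10-only wells. Fix in 4% paraformaldehyde for ten minutes and stain for myelin-associated glycoprotein (MAG), which is absent initially and comes on unusually early here. Don't substitute MBP, MOG, CNPase or O1, all detectable before treatment. We will scan whole wells and rank cocktails against Sox10 alone by small, branched, MAG-positive cells per intact nucleus.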